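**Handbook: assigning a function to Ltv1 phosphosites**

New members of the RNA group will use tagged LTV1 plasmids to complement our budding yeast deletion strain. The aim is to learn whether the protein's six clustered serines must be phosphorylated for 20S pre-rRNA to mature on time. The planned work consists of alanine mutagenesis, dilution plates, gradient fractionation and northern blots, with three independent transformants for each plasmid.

1. **Build several partial alanine mutants together with the full mutant.** Include S336A/S339A/S342A. This triple impairs growth, release and processing, while replacing all six serines leaves them normal. Vary the other subsets, because their effects differ.
2. **Include wild type and empty vector.** They define normal function and its absence.
3. **Score plates after 3 days at 23 °C.** This ranks the subsets.
4. **Make the worst subset with glutamates.** This imperfect phosphomimetic tests the contribution of charge. Expect nearly normal growth.
5. **Immunoblot 7–45% sucrose gradients and probe RNA for 20S.** Growth alone does not show Ltv1 retention in 40S fractions or stalled processing.
6. **Test for kinase bypass.** Plate an hrr25Δ ltv1Δ shuffle strain carrying wild type, full mutant or empty vector on 5-FOA. Survival of only the last two supports bypass, whereas survival of only the vector strain argues against it.
7. **Interpret the panel together.** The full mutant alone misses the defect, so run its RNA beside that of the partial mutants and write your conclusion from all the lanes.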